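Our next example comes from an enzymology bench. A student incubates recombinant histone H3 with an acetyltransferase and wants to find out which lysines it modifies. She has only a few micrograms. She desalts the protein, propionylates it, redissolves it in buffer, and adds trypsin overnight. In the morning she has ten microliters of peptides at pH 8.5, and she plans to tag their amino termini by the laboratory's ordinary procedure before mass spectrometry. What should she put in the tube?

Some of you will remember that scarce histone samples often get a heavier dose of phenyl isocyanate, a five percent stock for ninety minutes. Think about which samples those are. They have been digested inside a gel, and peptides recovered that way label incompletely under ordinary conditions. Perhaps something carried out of the gel uses up the reagent, although that idea is untested.

Now trace this student's protein. It was desalted, dissolved and digested in buffer, and it never touched polyacrylamide. Having little material does not by itself put her in that category, and nothing shows that clean solution digests require more reagent.

So she follows the ordinary procedure. She goes to the hood, makes fresh one percent phenyl isocyanate in acetonitrile, and pipettes in three microliters. After sixty minutes at thirty-seven degrees, she acidifies, dilutes and desalts. As with any derivatization, she allows for both tagged and untagged ends in her search, so that a failed reaction would be visible. Then she reads the fragment spectra to locate her acetyl groups.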